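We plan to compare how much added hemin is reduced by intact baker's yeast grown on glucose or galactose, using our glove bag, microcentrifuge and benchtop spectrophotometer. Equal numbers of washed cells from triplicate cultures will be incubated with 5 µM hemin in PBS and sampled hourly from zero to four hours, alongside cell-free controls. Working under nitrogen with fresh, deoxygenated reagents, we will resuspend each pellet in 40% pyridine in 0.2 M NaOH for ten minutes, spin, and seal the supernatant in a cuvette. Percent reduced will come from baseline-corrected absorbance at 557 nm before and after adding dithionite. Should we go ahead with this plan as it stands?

The measurement requires heme to keep the oxidation state it had in the pellet until the first absorbance reading. Reoxidation by air is the obvious threat, but nitrogen, deoxygenated reagents and sealed cuvettes deal with that reasonably well. Centrifugation and baseline correction should likewise handle scattering.

The opposite change, reduction during extraction, is harder to exclude. Pyridine and NaOH disrupt the cells, releasing glutathione, NADH and other reductants. At the same time, pyridine coordination makes ferric heme easier to reduce, and alkali converts thiols to reactive thiolates. For scale, an assumed pellet of 10⁸ cells contains about 4 µL of cell volume, so glutathione at a few millimolar supplies roughly 10 nmol. A millilitre of 5 µM hemin contains only 5 nmol, and only part of that may reach the pellet. There could therefore be enough reductant to convert all the recovered heme, with ten minutes to react and no oxygen to reverse it.

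Heme reduced in the extract gives the same 557 nm band as heme reduced by living cells, and dithionite only establishes the total. Cell-free controls miss the problem because they lack cellular reductants. Subtracting time zero is also insufficient, since both hemin binding and reductant pools can change over four hours in PBS. Those quantities may differ between glucose and galactose cultures too, so the artefact could produce a reproducible difference with a convincing time course.

The plan should not go ahead as it stands, because there is a serious risk that it measures the reducing power of the lysate. The time course should wait for a test in which hemin-free pellets from both carbon sources are extracted with reagent containing ferric hemin at the expected recovered amount, with unspiked pellets correcting for endogenous heme. If the spike stays ferric, the comparison can proceed, but appreciable reduction would rule out this extraction as a readout of intact-cell activity.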